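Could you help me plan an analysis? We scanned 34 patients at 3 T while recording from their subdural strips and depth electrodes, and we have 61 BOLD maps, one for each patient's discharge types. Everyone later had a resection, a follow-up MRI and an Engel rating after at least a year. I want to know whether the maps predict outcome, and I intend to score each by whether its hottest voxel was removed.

That score would predict too many failures. Your contacts suppress signal for roughly 1.75 cm around them, so the activation that matters may be broken up or appear as a lesser cluster. People whose top peak survives often do well if a weaker cluster was removed. Grouping them with people who had no cluster removed can make a strong warning little better than a coin toss.

1. Screen the positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the peaks of the two strongest clusters, medium confidence is 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence is 0.025·z1 + 0.080·(z1 − z2) > 0.302. Retain maps reaching at least medium, probably about half. Do not substitute clusters picked by eye.

2. Overlay the coregistered cavity. A maximum inside it is fully concordant. A maximum outside but within 2 cm, whose cluster overlaps it, is partially concordant. A wholly spared top cluster with another significant cluster resected is partially discordant. A map with no significant cluster resected is fully discordant.

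3. Run Fisher's exact test on fully concordant versus fully discordant maps only, dividing outcome into Engel I–II and III–IV. List the partial groups separately, even though they may hold around 40% of what you kept. Reserve pooling for a sensitivity analysis.

4. Report full discordance as suggesting poor outcome, and either partial group as indeterminate, however distant the peak. Full concordance does not assure success.

5. Reclassify at other thresholds, and see whether removed secondary clusters sit beside electrodes. Inspect every confident map per patient, since a second, unresected focus could explain a concordant failure.

Your final table will be small, with some patients appearing twice. Support for this approach is also limited, and other groups' results are mixed, so compare your pooled and unpooled tables to see whether it holds for you.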